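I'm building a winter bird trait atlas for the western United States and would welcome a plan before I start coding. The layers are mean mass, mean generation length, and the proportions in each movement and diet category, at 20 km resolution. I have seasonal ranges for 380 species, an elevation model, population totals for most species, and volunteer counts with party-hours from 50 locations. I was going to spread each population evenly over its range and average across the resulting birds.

Build the atlas from species presence alone, with one equal vote per species. That usually matches ground counts as well as or better than spreading populations over ranges, even when the ground values are averaged over individuals.

Within a winter site, how common a bird is tends to say almost nothing about its mass or generation length, so there is little bias to correct. Meanwhile, a rangewide density can be far from the local one, which probably hands many cells to the wrong species. You could lose most of your explanatory power.

First, select winter ranges, cut out elevations beyond each species' limits, and stack them on an equal-area grid. Retain birds with no population total.

Next, log-transform mass and generation length. With S species in a cell, each trait mean is Σt/S, where t is the species' value, and each proportion is the category's species tally over S. Treat full migrants, altitudinal migrants and nomads as separate categories.

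Then divide the volunteer counts by party-hours to obtain n. At each location, relate log n to continuous traits by correlation and to categories by analysis of variance. A strong association warns that equal votes will underplay the traits of common birds.

For validation, hold out locations far apart, compute their observed means as Σnt/Σn, and regress atlas values on them. Publish both slope and R². Mapped gradients may be less than half as steep as observed ones, and accurate richness is no substitute for this check.

Finally, run your population weighting as a challenger, repeating the comparison with identical species in both versions. Use it only for layers it improves. It may help with nomads or with slopes for mass, and modeled abundance may help with vertebrate eaters.

The evidence for this default is limited, and imperfect detection or rounding counts upward may flatter it, so keep your corrected counts unrounded.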